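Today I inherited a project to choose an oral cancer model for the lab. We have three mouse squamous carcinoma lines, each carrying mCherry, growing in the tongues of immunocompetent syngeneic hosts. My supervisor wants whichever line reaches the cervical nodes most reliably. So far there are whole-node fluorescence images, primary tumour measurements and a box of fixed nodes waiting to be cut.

Normally I would rank the lines by red signal, perhaps removing CD45-positive cells, but that could reward mere protein shedding. Follicular dendritic cells retain drained reporter without metastasis, and they are CD45-negative too.

So I need sections from mice with equally sized primaries. IgD will outline the follicles, and CD21/35 will reveal the networks whose signal I must discard. Then I can rank by intact, nucleated tumour cells. I'm extrapolating from tdTomato in a mammary model, so I'll first look for lacy mCherry overlapping CD21/35.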